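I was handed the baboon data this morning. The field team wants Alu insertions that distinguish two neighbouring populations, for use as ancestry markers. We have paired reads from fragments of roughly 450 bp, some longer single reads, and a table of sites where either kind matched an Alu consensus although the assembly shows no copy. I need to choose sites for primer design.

A quick trim around annotated Alus would leave me ordering primers for imaginary insertions. Alu's ancestor, 7SL RNA, also matches the consensus but is annotated as srpRNA, so I'll drop everything within 200 bp of 7SLRNA entries. Ordinary pairs of unusual length can imply insertions far from existing Alus, so pair-only sites need one fragment length of clearance, starting from our distribution's upper end. Long, uniquely anchored split reads can skip that second filter. These widths are provisional, so I'll check whether calls still pile up just outside them.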